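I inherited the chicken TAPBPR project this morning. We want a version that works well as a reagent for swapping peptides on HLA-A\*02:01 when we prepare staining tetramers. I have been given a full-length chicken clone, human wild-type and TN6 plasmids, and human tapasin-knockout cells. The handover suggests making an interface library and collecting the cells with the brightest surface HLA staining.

What would make a cell bright? Our reagent must act on folded MHC-I, but natively anchored TAPBPR also encounters immature molecules inside the cell. Human TN6 rescues in that format without binding folded MHC-I, presumably through chaperoning. I could spend weeks selecting for the wrong activity.

So I need the luminal domains on the HLA-G transmembrane domain, which allows surface delivery. I'll start with human wild type and TN6 on both anchors and work out (TN6 − vector)/(wild type − vector). I expect a high value for the native pair and roughly zero for the chimeras. Without that drop, I won't treat brightness as editing.

The chicken protein needs extra care. Its chimera can fail to rescue even though its ectodomain catalyzes exchange, possibly because abundant intracellular protein traps MHC-I. I'll measure total and surface TAPBPR before ordering a library. If there is no usable rescue, I'll compare purified chicken variants by fluorescence polarization, or propose screening the human chimera. Either way, a candidate must accelerate peptide loading in a tube before we adopt it.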